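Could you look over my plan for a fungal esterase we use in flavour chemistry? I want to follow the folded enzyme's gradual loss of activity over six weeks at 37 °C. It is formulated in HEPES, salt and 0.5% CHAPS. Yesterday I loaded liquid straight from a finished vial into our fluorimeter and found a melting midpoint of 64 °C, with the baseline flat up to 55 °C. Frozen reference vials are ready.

Go ahead at 37 °C, assaying against your frozen references. Trouble comes from borrowing a detergent-free midpoint: trimeric SARS-CoV-2 receptor-binding domain melts around 49 °C without detergent, yet around 37 °C in 0.75% CHAPS, where it needs roughly 25 °C to stay folded.

Your curve came from the finished vial, so it already includes whatever CHAPS does. You are 27 °C below the midpoint and well below onset, and need no further correction. Detergents shift different proteins unpredictably up or down, so rescan if you reformulate.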